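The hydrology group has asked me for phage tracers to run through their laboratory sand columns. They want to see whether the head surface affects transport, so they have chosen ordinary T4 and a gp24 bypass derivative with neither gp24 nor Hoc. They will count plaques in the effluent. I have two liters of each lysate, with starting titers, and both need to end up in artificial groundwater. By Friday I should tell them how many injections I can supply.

Most people would put both lysates through the hollow-fiber cartridge and promise the usual yield. The pores would certainly hold both back. But T4 missing these two proteins can lose infectivity under pumped flow, although Hoc hardly matters for heat or pH tolerance. A dead tracer makes no plaques.

So I will run the derivative in portions over Sepharose 4B by gravity, equilibrated in the groundwater, and pool the void peaks. I should ask what injection titer they need, since the diluted pool may suffice.

If it does not, I will keep most of the lysate aside and try a little on the cartridge alongside wild type, matching production pressure, flow and passes. An unpumped sample will sit in groundwater for the same time, since that water might itself be harmful. I will plate replicates of the feed, exchanged stock, concentrate, permeate and rinse that day. Each fraction's titer times volume, divided by the feed's titer times volume, gives its recovery.

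Evidence for this weakness is slim and concerns phosphate-buffered saline, so I will promise injections only from my own repeated recoveries.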